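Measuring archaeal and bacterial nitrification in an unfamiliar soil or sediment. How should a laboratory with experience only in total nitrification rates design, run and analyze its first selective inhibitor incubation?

Use 1-octyne, which inhibits bacterial ammonia oxidizers while largely sparing archaea. Validate it in each material, especially sediment, because escaping bacteria get counted as archaea.

1. Pilot 0, 2, 4 and 8 µM aqueous octyne, added as gas. Choose the lowest dose where inhibition plateaus, usually 4 µM in soil.
2. Prepare four bottles each with no inhibitor, octyne and acetylene (6 µM aqueous), using 5 g fresh material per 125 mL bottle.
3. Allow two hours' exposure, then supply 1 mM ammonium in 20 mL slurry. Shake sealed, near field temperature and pH.
4. Measure nitrite plus nitrate at 0, 6, 24 and 48 hours, and fit each bottle's linear slope.
5. Continue for two weeks, airing and redosing. Compare initial and final bacterial, archaeal and comammox amoA by qPCR. Bacterial growth under octyne indicates incomplete inhibition.
6. If inhibition held, estimate bacterial activity as uninhibited minus octyne, and putatively archaeal activity as octyne minus acetylene, with confidence intervals. Otherwise, estimate escape by modeling nitrate and gene counts together, or report the resistant rate as an upper bound on archaeal activity.

Keep sediments oxic to limit denitrification.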